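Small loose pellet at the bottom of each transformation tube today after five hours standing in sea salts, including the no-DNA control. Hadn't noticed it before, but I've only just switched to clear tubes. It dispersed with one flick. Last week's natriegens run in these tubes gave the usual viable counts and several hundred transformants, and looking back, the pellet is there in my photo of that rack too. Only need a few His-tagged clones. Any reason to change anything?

No, carry on as you are. A loose pellet after five hours standing is almost certainly settled cells, which the clear tubes now let you see. It's in the no-DNA control, it disperses with a flick, and it was there last week when you got normal viable counts and several hundred transformants.

Just resuspend before adding recovery medium, then plate as usual. A similar yield will be plenty: screen about eight colonies by PCR and sequence two or three positives to confirm the His tag is in frame.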